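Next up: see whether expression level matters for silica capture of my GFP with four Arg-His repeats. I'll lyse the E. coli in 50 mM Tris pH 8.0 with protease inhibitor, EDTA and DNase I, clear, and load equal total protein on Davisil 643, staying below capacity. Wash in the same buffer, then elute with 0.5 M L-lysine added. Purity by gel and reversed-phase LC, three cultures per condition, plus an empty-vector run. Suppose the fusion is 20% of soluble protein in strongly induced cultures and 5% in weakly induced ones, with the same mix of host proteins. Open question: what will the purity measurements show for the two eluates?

The strongly induced culture should give the purer eluate. Below capacity, both loads should yield about the same fraction of their fusion and of their silica-binding host proteins. The fusion-to-host ratio starts at 20:80 versus 5:95, so the weak culture should carry about 4.75 times as much contaminant per unit of fusion.

Could Tris upset this? It is partly protonated at pH 8.0 and can compete for negative silica sites, influencing which proteins stick. But both lysates meet the same 50 mM Tris with the same host mixture, so its effect is shared. It may shift both purities, but it gives no reason for their order to change.

The expected difference holds. For illustration, if the fusion is fully recovered and 2% of host protein co-elutes, purity will be roughly 93% versus 72%. Gel and LC should both show a stronger fusion signal over a similar background, matching the empty-vector eluate. Higher expression gives higher purity without any change in how well the tag binds.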